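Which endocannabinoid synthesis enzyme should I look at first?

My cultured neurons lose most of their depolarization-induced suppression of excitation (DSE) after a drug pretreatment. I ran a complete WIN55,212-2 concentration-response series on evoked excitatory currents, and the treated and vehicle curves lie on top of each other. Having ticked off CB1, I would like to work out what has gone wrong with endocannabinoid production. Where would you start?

Data like yours can arise in two ways. Either less endocannabinoid reaches CB1, or CB1 works poorly and WIN conceals it. WIN is so efficacious that even its EC50 can stay normal, probably because it needs few functioning receptors.

Before chasing enzymes, bypass synthesis by applying 2-AG (about 0.1–10 µM, extended until both curves plateau) to treated and control sister cultures. Also test THC (0.01–1 µM), a partial agonist that needs most of the receptors. Stimulate at 0.1 Hz, since faster rates weaken its effect. Fit logistic curves to 100 × (1 − drug amplitude/baseline amplitude), then compare EC50s and maxima.

If both drugs act normally, pursue supply. If both are weaker, CB1 signaling is impaired, although receptor number remains unknown. In that case, retest submaximal 2-AG in 1 µM JZL184 to check for faster breakdown, and probe adenosine A1 receptors with partial and full agonists for specificity.

Findings on this differ between labs, so let your own side-by-side recordings decide.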